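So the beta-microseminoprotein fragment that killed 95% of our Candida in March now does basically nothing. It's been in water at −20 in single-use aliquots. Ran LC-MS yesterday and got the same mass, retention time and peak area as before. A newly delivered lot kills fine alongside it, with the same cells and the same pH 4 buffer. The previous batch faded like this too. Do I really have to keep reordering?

Probably not. My best bet is that the peptide has picked up trace calcium in storage. Bound calcium blocks killing by these fragments, even at pH 4 with none added, and routine LC-MS would miss it.

Premix an old aliquot with equimolar EDTA, say 25 µM each in the assay. Run it beside buffer alone, EDTA alone, untreated old stock and the new lot with and without EDTA. If killing returns and EDTA alone is harmless, the lot is usable wherever you can tolerate a chelator. If calcium is responsible, 0.5 mM calcium chloride should abolish the rescue, while 0.5 mM magnesium chloride shouldn't. If there's no rescue, try a twofold excess of EDTA with its own control, since EDTA can itself inhibit Candida.

Next I'd suspect aggregates, which can come apart in LC solvents. Spin an old aliquot at top speed for 20 minutes and compare the supernatant's peak area with an unspun sample. A drop supports aggregation, although small oligomers won't pellet. To rescue it, lyophilise another aliquot, dissolve it in hexafluoroisopropanol for an hour in the hood, evaporate thoroughly, redissolve and assay beside a solvent blank.

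Failing that, look for subtle chemistry. With two cysteines, a disulfide costs only 2 Da, so check the isotope pattern and try reduction. Aspartate isomerisation leaves the mass unchanged and would mean replacing that stock. Both usually shift retention, which makes them less likely.

Keep the new lot as dry, single-use portions with desiccant at −20°C or colder, though it may still come to need EDTA. Lyophilise whatever you've already dissolved, and make up solutions on the day. For any future order, have the supplier divide the powder into small vials.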